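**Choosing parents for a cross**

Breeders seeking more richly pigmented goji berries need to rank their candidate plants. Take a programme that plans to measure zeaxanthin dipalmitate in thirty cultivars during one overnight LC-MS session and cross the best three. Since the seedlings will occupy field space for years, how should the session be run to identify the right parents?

A sound ranking requires the first and last vials to respond alike. Conventional sample cooling defeats this: at 10 °C, the ester's signal in goji extracts diminishes by some ten percent an hour, so an excellent cultivar injected near dawn can rank below a mediocre one injected at dusk. At 20 °C, the signal is stable.

Should selection extend to other very apolar esters, compare portions of one extract held overnight cold and at 20 °C before relying on cooling. For these thirty cultivars, keep the autosampler at 20 °C and select parents from those readings.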